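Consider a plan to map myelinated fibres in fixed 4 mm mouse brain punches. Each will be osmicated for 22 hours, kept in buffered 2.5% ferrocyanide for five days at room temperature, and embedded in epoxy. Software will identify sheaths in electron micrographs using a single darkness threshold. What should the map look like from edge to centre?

The measurement equates darkness with structure, yet a lengthy soak separates staining from imaging. Whenever such a soak can release the stain, loss begins at exposed faces, and darkness comes to reflect position too.

Here ferrocyanide can release the osmium that darkens the sheaths. Peripheral fibres may fall below threshold, producing a border falsely poor in myelin. After five days the tissue may even be falling apart, though the onset of such damage is poorly known.

The duration must be chosen for this bath specifically. Ninety minutes can leave gradients even at 2 mm, where 17–22 hours plus further osmium can succeed, and labs disagree on a safe maximum. Follow a matching validated protocol completely, or try 1.5, 6, 12, 18 and 24 hours with identical finishing steps. Keep the shortest for which electron microscopy shows adequate contrast at both margin and centre.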